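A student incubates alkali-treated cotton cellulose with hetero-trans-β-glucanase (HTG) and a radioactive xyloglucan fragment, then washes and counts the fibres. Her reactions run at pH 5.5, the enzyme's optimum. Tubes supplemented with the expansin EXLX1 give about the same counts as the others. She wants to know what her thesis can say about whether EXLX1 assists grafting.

During linear incorporation, blank-corrected counts are proportional to rate. Write the unaided rate as v(pH) and the supplemented rate as v(pH) + d(pH). Choosing the optimum maximises v but places no constraint on d. Her data therefore show only that d(5.5) is small. For this pair, stimulation can be negligible there, yet strongest near 4.5 and moderate at 6–6.8, although the evidence is limited.

She must therefore measure d across pH. She should run triplicates with and without EXLX1 at 4.5, 5.5, 6.0 and 6.8, reporting d and (v + d)/v at each.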